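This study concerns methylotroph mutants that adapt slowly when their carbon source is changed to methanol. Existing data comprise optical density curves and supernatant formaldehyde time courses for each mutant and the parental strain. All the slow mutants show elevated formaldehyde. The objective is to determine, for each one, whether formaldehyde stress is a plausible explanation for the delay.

The primary outcomes will be internal formaldehyde and viable counts. Supernatant values will be secondary, because both overflow and excessive metabolite loss can raise them severalfold.

Cultures will begin near OD600 0.2 to provide sufficient biomass, with lanthanides held constant. At intervals of two to three hours, we will plate dilutions and promptly pellet 5 mL. Fully drained pellets will be bead-beaten in a recorded buffer volume, and cleared lysates will undergo the Purpald assay at 550 nm against fresh standards. Internal concentration will equal lysate concentration × resuspension volume ÷ (cells harvested × mean cell volume). Spike recovery and medium carryover will be checked.

Each time course will be compared with the parent's, which is expected to peak transiently. An elevated pool coinciding with declining counts will be classed as supporting toxicity. A parental pool with stable counts and high external formaldehyde and formate will be classed as suggesting carbon loss. These categories rest on correlations in few mutants, so we will apply no fixed cutoffs and claim no proof of causation.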